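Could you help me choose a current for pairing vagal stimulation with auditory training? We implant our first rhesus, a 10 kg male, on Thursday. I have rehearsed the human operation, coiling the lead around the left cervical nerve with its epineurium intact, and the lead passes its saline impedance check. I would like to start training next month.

Choose the current after securing placement. The rhesus sympathetic trunk can adjoin or join the vagus, so your technique could enclose both. Trace it under magnification and exclude it from every coil, opening any shared epineurium while sparing fascicles.

With him breathing spontaneously on propofol, test upward from 0.2 mA using 30-second trains (biphasic, 30 Hz, 100 µs per phase) and equal rests. Expect breathing to slow repeatably by over 20%, with little cardiac change. Tachycardia suggests sympathetic capture, on limited evidence, so inspect, reseat and retest. Recheck thresholds awake before training.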